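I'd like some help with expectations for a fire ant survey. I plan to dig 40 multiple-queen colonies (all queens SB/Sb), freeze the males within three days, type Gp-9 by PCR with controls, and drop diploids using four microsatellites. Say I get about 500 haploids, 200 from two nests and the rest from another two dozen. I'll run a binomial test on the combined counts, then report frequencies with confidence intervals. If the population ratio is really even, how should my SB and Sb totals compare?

Your two big nests supply 40% of the sample, so it is worth asking whether you really have 500 independent observations. Relatedness matters when families have different genotype probabilities. Here every queen is SB/Sb, and each haploid son comes from a separate meiosis with the same even chance. A hundred brothers are therefore as informative as a hundred unrelated males, and unequal nest contributions add no variance by themselves.

Clustering would require nests to differ in transmission or male survival. With your sample sizes, a true between-nest standard deviation of roughly seven percentage points would double the variance, whereas two or three points would widen the interval by only about 5 to 10%. Shared parentage creates no such differences, and nothing you describe points to them. Each big nest should give roughly 40 to 60 SB males, so a large departure would be visible.

Diploid males are common in these colonies, and some could pass as haploid. Assuming heterozygosity of roughly 0.7 to 0.8 per marker, fewer than 1% would be homozygous at all four, and Gp-9 would expose the SB/Sb ones. Even among 2,000 diploids, that leaves roughly ten or fewer impostors, shifting the frequency by about one point at most, against a sampling error of 2.2 points.

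You should expect about 250 SB and 250 Sb, with a standard deviation of about 11 in either count. Roughly 95% of surveys would give 228 to 272 of each, so a 265:235 split would be unremarkable. Your pooled binomial test is reasonable, with a confidence interval of about ±4.4 percentage points.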